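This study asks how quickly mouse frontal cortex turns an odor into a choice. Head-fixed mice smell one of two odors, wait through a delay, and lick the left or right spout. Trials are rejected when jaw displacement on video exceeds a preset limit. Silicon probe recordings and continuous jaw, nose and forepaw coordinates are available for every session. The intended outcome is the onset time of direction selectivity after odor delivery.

Behavior will be analyzed before any onset is interpreted. A jaw shift toward the correct spout can stay under the rejection limit while driving neural activity, so the earliest selectivity could mark a movement.

Coordinates from accepted trials will be expressed relative to their pre-odor values. Within each mouse, a linear discriminant classifier will predict the instructed side from these coordinates in successive windows spanning odor and delay. Held-out accuracy will be tested against the same procedure run on permuted labels, correcting for the number of windows. Mice will not be pooled, because their habits may differ. Each body part's trace will also be compared with that mouse's selectivity time course.

The deciding comparison will be whether early selectivity occurs in mice whose motion carries no detectable side information. Only those mice will support a claim about choice latency. Onsets from the others will be reported as possibly movement-related, without asserting causation. Tongue movements inside the mouth and isometric contractions escape the camera and will be listed as unexcluded.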